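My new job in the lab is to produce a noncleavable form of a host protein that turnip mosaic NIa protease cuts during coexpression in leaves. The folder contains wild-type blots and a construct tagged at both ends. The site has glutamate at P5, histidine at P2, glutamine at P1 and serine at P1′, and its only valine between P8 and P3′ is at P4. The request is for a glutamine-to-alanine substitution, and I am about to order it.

This protease strongly prefers valine at P4 and a small residue at P1′, and it occasionally cuts without glutamine at P1. That can matter when P5 is also valine. An alanine introduced at P1 may then serve as P1′ for a cut one residue upstream, which would call for changing both P2 and P1 to alanine. The evidence for that shift is indirect and limited to one protein, but checking takes me a minute.

My P5 is glutamate. Moving the cut back by one would put alanine at P1′, but it would also put glutamate where the enzyme wants valine. Moving back by two, or forward by one or two, cannot bring a valine to P4 either, because this stretch has no other. Nothing is flagged, and I have no reason to alter the histidine.

I'll order the single substitution as requested. It will run beside wild type with active and inactive protease, and I'll probe both tags. If wild type is cut and the mutant gives no fragments, I'll hand it over.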